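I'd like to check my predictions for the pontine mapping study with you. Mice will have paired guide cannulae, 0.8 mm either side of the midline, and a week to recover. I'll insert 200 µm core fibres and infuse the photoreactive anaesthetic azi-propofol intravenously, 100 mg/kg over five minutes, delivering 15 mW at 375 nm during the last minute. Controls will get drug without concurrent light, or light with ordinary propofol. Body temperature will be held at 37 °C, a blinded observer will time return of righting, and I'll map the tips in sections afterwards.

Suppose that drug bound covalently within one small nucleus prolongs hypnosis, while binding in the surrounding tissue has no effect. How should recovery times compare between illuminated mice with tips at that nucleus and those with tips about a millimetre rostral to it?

The drug will reach the whole brain, but it attaches covalently only where enough light arrives. So I'd ask whether a fibre a millimetre away could still label the nucleus. At 375 nm, tissue scatters strongly and haemoglobin absorbs heavily, giving a penetration depth of roughly a few hundred micrometres at most. Add geometric spreading from a 200 µm core, and the intensity a millimetre to the side should be roughly a percent or less of that near the tip. With one minute of illumination, substantial labelling should stay close to each tip.

The rostral fibres will therefore label tissue that, on your assumption, has no effect, and those mice will wake as free drug redistributes and clears. With tips at the nucleus, bound drug will remain active after the free drug has gone.

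I'd expect clearly delayed return of righting in the on-target mice, while the rostral group should recover at about the same time as mice given azi-propofol without concurrent light.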